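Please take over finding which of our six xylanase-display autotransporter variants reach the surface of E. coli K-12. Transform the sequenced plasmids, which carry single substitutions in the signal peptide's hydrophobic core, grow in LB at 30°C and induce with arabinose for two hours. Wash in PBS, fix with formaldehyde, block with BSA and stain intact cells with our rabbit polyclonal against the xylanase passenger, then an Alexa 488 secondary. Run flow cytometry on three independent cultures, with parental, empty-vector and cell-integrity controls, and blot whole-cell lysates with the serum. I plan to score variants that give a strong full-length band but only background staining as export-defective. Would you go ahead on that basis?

To stain, the xylanase must cross the inner membrane through Sec, pass through the periplasm and emerge across the outer membrane. A damaged signal peptide core can leave it stranded in the cytoplasm, where it would still give an approximately full-length band. The proposed pattern therefore fits an export defect, provided a successfully exported passenger could not look the same.

One possibility is that the passenger reaches the surface and is then cut off by OmpT or lost in the washes. However, cleaved molecules would no longer contribute to the full-length band. All variants also share the same mature protein, so shedding should affect the parental construct too. Failed signal peptide cleavage could tether a variant to the inner membrane, but that is itself a failure of export.

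Surface protein might instead be hidden from the antibody. K-12 lacks the long O-antigen chains that could shield it, and formaldehyde is unlikely to destroy every epitope recognised by a polyclonal serum. The parental construct tests both points with an identical passenger. Rabbit serum may recognise other E. coli components, but the empty vector will reveal that on both the blot and the cytometer.

During washing, the cells lose nutrients and inducer, yet passenger already anchored outside should remain there until fixation. Expression stress or fixation could make envelopes leaky, but this would tend to produce false positives, and the integrity controls address it. A slow exporter might accumulate too little surface protein in two hours to be detected, which still counts as defective relative to the parent under these conditions. Poorly expressed or degraded variants will not be miscalled, because the rule requires a strong band.

I would go ahead as planned. With clear parental staining and satisfactory integrity controls, I am confident that the risk of wrongly scoring a variant as export-defective is low.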